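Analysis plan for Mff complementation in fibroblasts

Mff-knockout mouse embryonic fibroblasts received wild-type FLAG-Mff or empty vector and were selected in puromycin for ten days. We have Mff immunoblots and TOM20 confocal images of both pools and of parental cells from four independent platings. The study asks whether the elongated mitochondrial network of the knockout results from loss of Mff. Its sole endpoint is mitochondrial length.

The selected wild-type pool will serve as the rescue condition. Such pools can mislead when the endpoint is MAVS-dependent interferon induction, because stably expressed Mff may become excessively phosphorylated at its AMPK site and stop supporting that response. Our endpoint concerns fission alone, which phosphorylated Mff still promotes. Expression and morphology are therefore appropriate checks, and the existing material is sufficient.

We will first confirm from the blots that Mff is present in the add-back and absent from the vector pool. Images will be coded to conceal genotype, then segmented and skeletonized with identical settings. Mitotic cells and cells cut by the image border will be excluded.

We will calculate mean mitochondrial length per cell and average those values within each plating, giving four observations per group. A linear model with plating as a block will compare the add-back with the vector pool and with parental cells, and differences will be reported with 95% confidence intervals. Shortening toward the parental length will be interpreted as rescue of the fission defect.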